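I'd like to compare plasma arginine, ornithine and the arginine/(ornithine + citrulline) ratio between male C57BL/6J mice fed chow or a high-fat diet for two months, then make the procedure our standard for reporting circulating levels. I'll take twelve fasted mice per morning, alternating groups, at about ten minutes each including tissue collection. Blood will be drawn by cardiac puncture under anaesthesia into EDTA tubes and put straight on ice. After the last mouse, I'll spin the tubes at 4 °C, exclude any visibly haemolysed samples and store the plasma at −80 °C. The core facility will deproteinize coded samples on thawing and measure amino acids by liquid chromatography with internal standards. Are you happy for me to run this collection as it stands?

Alternating the groups balances time of day and fasting duration, while coding and internal standards protect the measurement. Internal standards cannot, however, correct changes that happen before they are added, so the history of each tube matters.

Twelve mice at ten minutes each means that the first sample waits nearly two hours as whole blood and the last waits only minutes. The relevant enzyme is arginase, which converts arginine to ornithine. It lowers the numerator of the proposed ratio while raising the denominator, so modest conversion is amplified. For example, with arginine, ornithine and citrulline at 100, 60 and 60 µM, converting 20 µM takes the ratio from 0.83 to 0.57.

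Excluding visibly haemolysed samples removes gross red cell damage, but arginase can also come from other blood cells, from tissue injured during puncture and from the liver, without colouring the plasma. EDTA is not a dependable inhibitor, because the enzyme holds its manganese tightly. Ice slows the reaction, but nothing here establishes that it does so enough for a two-hour wait.

Alternation might seem to rescue the comparison, since both groups wait about equally long. Yet equal waiting produces equal error only if enzyme activity is equal. Two months of high-fat feeding can stress the liver, which is rich in arginase, so those samples may well contain more. Conversion in the tube could then create or exaggerate a diet effect. Even equal conversion would bias the concentrations you intend to report as circulating levels.

Spinning sooner would help, but soluble arginase stays in the plasma, survives freezing and can resume work during thawing. The size of the error is unmeasured, and it could not be reliably corrected afterwards.

I would therefore not approve the collection as it stands. Spin each sample cold within a few minutes of its draw, check for haemolysis, and immediately deproteinize a measured volume of plasma using the core's precipitant and internal standards before freezing it at −80 °C.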